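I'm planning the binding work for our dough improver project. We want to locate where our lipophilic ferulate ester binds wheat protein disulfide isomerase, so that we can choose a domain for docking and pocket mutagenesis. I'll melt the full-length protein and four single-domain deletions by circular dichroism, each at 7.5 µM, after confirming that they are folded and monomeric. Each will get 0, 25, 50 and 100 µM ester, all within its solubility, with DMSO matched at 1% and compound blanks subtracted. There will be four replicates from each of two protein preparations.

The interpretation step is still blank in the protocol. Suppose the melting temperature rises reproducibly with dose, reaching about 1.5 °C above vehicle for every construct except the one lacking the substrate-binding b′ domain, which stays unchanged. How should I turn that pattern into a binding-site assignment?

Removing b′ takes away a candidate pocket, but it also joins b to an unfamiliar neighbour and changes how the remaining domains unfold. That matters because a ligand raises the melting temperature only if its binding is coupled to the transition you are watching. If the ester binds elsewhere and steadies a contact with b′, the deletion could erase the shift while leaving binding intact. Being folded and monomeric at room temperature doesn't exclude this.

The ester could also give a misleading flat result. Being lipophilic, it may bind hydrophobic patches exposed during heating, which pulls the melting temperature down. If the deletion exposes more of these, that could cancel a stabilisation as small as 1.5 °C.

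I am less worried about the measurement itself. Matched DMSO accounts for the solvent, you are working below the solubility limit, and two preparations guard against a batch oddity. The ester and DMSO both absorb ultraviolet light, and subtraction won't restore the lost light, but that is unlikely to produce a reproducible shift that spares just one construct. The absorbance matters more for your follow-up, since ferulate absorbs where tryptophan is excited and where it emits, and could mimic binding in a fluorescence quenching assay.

Yet suppose the flat result really does mean lost binding. Would almost any lipophilic molecule behave this way? A substrate-binding domain is built to accept many hydrophobic partners, so several ester molecules could cling weakly to b′ without occupying a defined pocket. That could produce your 1.5 °C, the dose response and the agreement between preparations, while leaving nothing definite to dock into or mutate.

The protocol should therefore leave the site unassigned until an independent titration shows saturable binding with plausible stoichiometry. Surface plasmon resonance on the full-length protein and the b′ deletion would test that without relying on fluorescence or on how the domains melt. Alongside it, melt every construct with a detergent such as CHAPS at matching concentrations, to see whether nonspecific contact reproduces the pattern. Results differ between proteins and labs, and detergents can lower as well as raise melting temperatures, so check this directly. If the ester resembles the detergent and never saturates, report a domain-dependent interaction with no evidence of a specific site, and hold off on mutagenesis.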